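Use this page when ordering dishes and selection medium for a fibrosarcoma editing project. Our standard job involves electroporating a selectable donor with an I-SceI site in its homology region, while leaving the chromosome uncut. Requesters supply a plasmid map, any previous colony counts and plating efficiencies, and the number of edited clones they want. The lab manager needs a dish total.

1. Budget for circular donor delivered with nuclear-localized I-SceI. Pre-cut donor needs roughly triple the cells for equal colony numbers and may still yield nothing targeted.

2. Check that the cut lies about 1 kb from the edit, because closer edits often disappear.

3. Pilot both forms at matched total DNA, since the supporting evidence is narrow. Record resistant colonies per viable cell.

4. Divide the clones wanted by the product of that frequency, viable cells per dish, targeted fraction and edit retention. Provisionally assume 0.001 and 0.5 for the last two, because most colonies are unedited.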